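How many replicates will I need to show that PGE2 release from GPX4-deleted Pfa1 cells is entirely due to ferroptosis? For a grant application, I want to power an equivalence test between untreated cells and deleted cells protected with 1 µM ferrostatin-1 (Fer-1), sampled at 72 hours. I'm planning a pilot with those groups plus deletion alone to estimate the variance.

Change the comparison before calculating a sample size. That Fer-1 treatment pushes prostaglandin release below normal in healthy Pfa1 cultures. Even perfect equivalence with untreated cells could therefore coexist with continued PGE2 induction, and more replicates won't resolve that.

Run the pilot with deletion and Fer-1 each present or absent. Check that basal PGE2 is comfortably quantifiable, and count the healthy cultures to see whether cell number explains a reduction. Incubate cell-free medium as well, since it contains oxylipins, and require PGE2 to exceed both it and live-cell supernatant before claiming net release.

If the baseline is reduced, try this interaction contrast first:

[log(deletion + Fer-1) − log(Fer-1 alone)] − [log(deletion) − log(untreated)].

A negative value means Fer-1 reduces fold induction. The test hasn't been validated in this setting, so inspect the pilot's scatter and residuals.

Budget for induced and uninduced FSP1-overexpressing cells as corroboration, bearing in mind that agreement implicates lipid peroxidation and leaves the role of death unresolved. Base your replicate number on the four-group pilot.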